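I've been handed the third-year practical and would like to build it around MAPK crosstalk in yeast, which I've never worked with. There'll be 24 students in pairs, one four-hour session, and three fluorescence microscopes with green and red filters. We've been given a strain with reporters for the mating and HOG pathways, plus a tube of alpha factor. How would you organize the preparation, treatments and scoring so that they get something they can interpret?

I'd build it around one question: does osmotic stress change the response to pheromone? Each pair runs four treatments and the class pools its counts. Microscope time is your bottleneck, so have students capture images and score them on laptops.

1. Rehearse two weeks ahead. Confirm that the strain is MATa, which color reports which pathway, and that both are transcriptional reporters (Hog1 localization needs imaging within about ten minutes). Start with 5 µM alpha factor, or 50 nM for a bar1 deletion, and titrate to the lowest dose that turns most cells on. Check survival in all four treatments with 0.01% methylene blue, lowering the doses if many cells stain. Save the images as backup data.

2. Grow cells overnight at 30°C in synthetic complete medium, since YPD fluoresces. Set up several dilutions so that one is at OD600 0.2 to 0.4 for class. Aliquot the alpha factor and prepare 1 M KCl in medium (7.46 g per 100 mL). Use KCl because sorbitol with high-dose pheromone can kill many cells, and dead cells can glow red, making the pathways look mutually exclusive.

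3. In the first 30 minutes, pairs set up 1 mL cultures with no treatment, alpha factor, 0.5 M KCl or both, keeping volumes equal. Stagger them in four waves, 20 minutes apart.

4. Shake at 30°C for 90 minutes, or longer if red was dim in rehearsal. Meanwhile, students write predictions and practice scoring and focusing.

5. Give each pair 20 microscope minutes, finishing at about 3 hours 20. They should spin the cells down, mount 3 µL in the same medium, and take brightfield, green and red images at 40x with preset exposures. Put a demonstrator at each microscope if you can.

6. Swap coded images and score 50 cells per treatment as green, red, both or neither, using untreated cells to set the thresholds. Choose cells in brightfield to avoid favoring bright ones, tally dead-looking, collapsed cells separately, and note shmoos, the pear-shaped mating cells.

Finish by plotting each pair's percentages. Single treatments should light mainly their own reporter. Together, expect a weaker or delayed mating response, depending on dose. Double positives make a good discussion, because stable fluorescent proteins can't distinguish simultaneous from sequential signaling.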